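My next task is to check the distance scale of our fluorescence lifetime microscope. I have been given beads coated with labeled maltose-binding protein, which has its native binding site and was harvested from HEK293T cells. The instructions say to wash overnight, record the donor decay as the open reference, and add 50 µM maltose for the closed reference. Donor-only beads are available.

Both decays could come from closed protein. The native pocket can apparently keep a ligand from these cells through prolonged washing, despite its modest affinity for maltose, and measuring lifetimes does nothing to change that. This is not firmly established, so I will first see whether sugar shifts the decay by the predicted amount.

If it does not, I need beads carrying W340A, whose weaker pocket lets it open. With its Kd near 280 µM, I must raise maltose to 10 mM. I will accept the open reference once titration shows a saturable shift of roughly the right size.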